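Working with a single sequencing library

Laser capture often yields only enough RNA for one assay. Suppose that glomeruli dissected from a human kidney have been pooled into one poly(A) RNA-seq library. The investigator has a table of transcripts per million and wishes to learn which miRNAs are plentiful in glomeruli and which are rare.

Abundant miRNAs tend to leave their targets low in an expression ranking, but scarce ones leave no distinctive mark. Families with high-ranking targets are not detectably rarer than those with ordinary targets. High-ranking sets tend toward long, GC-poor 3′UTRs and may simply reflect gene properties. Sequencing one sample still compares different genes, so only the question about plentiful miRNAs can be addressed.

Retain detected genes and assign conserved TargetScan targets to seed families, requiring more than 50 per family. Against all expressed predicted targets, test for lower log expression with one-sided Wilcoxon rank sum and Welch tests. Also rank families by the ratio of targets below to targets above the background median. Shortlist those meeting two of three criteria: Wilcoxon p < 0.1, Welch p < 0.1, or a place among a similar number of top ratios. Report every other tested family as showing no detected repression.

The screen is rough, and its support comes from arrays. Check it by RT-PCR, comparing lowered and raised families separately with unshifted ones.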